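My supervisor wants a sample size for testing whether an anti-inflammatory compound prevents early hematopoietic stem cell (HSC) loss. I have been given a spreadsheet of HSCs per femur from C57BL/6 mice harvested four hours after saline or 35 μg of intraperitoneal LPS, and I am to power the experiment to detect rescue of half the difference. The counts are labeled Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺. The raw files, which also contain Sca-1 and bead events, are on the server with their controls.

Before calculating power, I need to establish that there is a loss to rescue. HSCs turn CD201 down strongly in the first four hours after LPS, at a time when conventional counts should be unchanged. The spreadsheet's treated-to-control ratio is therefore roughly the real ratio multiplied by the ratio of CD201⁺ fractions. I could end up designing an experiment in which a compound that preserves one surface protein appears to save stem cells.

I will rebuild the input first.

1. I will apply one template to every mouse, passing from live singlets through Lin⁻ and c-Kit⁺ Sca-1⁺ to CD48⁻ CD150⁺. CD201 will have no say in who counts as an HSC.
2. I will multiply the HSC-to-bead event ratio by the number of beads added, then divide by the proportion of the femur that went into the stain.
3. Using the fluorescence-minus-one file, I will split those HSCs by CD201 and tabulate both counts, the percentage positive and the intensity.
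4. I will see whether the missing positives are balanced by extra negatives. With a level total, that indicates altered phenotype.
5. I will superimpose the groups' Sca-1 and c-Kit histograms. Should both the staining and the total move, I will repeat the count without Sca-1 to assess progenitor spillover.

If the total is steady, I will tell my supervisor that these data offer no depletion to power against. We could instead test preservation of CD201, under that name. For either endpoint, mice per group are approximately 16 × (standard deviation ÷ target difference)², for 80% power at a two-sided 5% level.

The gate's stability is thinly documented and specific to this dose, strain and hour. I will propose a pilot time course including the compound, with a 24-hour harvest to check CD201 recovery. Claiming protection of functional HSCs would require transplantation.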